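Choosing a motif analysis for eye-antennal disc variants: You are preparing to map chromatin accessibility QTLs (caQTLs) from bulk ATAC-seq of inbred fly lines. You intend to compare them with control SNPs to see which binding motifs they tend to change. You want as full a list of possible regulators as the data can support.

A single test over all peaks catches strong signals such as Grainyhead but misses dozens of motifs in this tissue. Keep it, and also define region sets for the cell populations from a separate single-cell ATAC atlas. Within each set, compare motif disruption by caQTLs and controls using Fisher's exact test. Take both groups from that set so that its normal motif content is not mistaken for enrichment. Adjust for every motif and set tested, and list the additional hits as candidates for experimental follow-up.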